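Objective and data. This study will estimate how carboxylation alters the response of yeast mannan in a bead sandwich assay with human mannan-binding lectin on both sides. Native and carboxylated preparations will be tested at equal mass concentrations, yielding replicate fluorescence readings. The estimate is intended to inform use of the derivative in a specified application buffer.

We will compare the preparations below saturation in the application buffer and at 5, 30 and 100 mM calcium chloride. Each condition will have separate blanks and be maintained throughout capture, washing and detection. A single condition is insufficient because the two higher levels reduce, but do not eliminate, the derivative's signal deficit, leaving native signal unchanged. As the cause is undetermined, high calcium will not be treated as the reference for true binding. All conditions will be reported, and any changing difference termed buffer-dependent. The primary conclusion will use the application's calcium level.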